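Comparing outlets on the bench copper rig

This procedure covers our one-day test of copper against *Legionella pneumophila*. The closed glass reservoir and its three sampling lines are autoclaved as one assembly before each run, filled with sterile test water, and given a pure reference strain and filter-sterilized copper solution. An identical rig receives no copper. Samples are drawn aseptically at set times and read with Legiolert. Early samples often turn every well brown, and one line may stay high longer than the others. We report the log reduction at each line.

In building plumbing and long-running loops, other bacteria can colonize one outlet and repeatedly fill its trays with false positives, so wells from every tray need their identity confirmed. This rig starts each run sterile and receives a single known strain. There is no second organism to produce the signal, and positive wells are counted directly as *L. pneumophila*.

1. Work under BSL-2 containment, and draw each sample into the laboratory's validated sterile neutralizer. Copper that remains active in the bottle would lengthen the real contact time.

2. Sample both rigs at time zero and at each scheduled time. The untreated rig shows how much culturability is lost without copper.

3. Prepare tenfold dilutions in sterile diluent to bracket the expected concentration. A tray needs both positive and negative wells to give a useful estimate.

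4. Fill, seal, and incubate the trays according to the kit instructions, along with a blank and a positive control. These check aseptic handling and reagent performance.

5. Count the brown or turbid large and small wells, look up the most probable number (MPN), and adjust for sample volume and dilution. No PCR of the wells is needed, because the identity of the growth is already known.

6. Record a fully positive tray as above range and use the next dilution. Record a wholly negative tray as below the detection limit, since entering zero would imply an infinite reduction.

7. Calculate log10(starting MPN/MPN at time t) for each line, then subtract the corresponding value for the untreated rig. Repeat in independent runs to estimate the variation.

8. Accept a persistently high line as containing more culturable *L. pneumophila*. Check its dissolved copper and flushing volume, because stagnant water in the line may have received a smaller dose.

9. Autoclave the trays once the readings are recorded, since they hold live bacteria and have no further use.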